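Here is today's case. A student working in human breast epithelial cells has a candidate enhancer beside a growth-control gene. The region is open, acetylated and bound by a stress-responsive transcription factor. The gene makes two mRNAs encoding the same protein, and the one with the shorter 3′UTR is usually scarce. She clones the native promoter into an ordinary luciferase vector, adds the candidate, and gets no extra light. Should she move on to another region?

Most people would try a larger fragment in the same vector. But light requires both transcription and 3′ end processing, and the vector's SV40 polyadenylation site already processes nearly every transcript. An enhancer that improves cleavage has nothing left to improve.

She needs four native-promoter constructs. A and B carry SV40, without and with the enhancer. C and D are the matching pair, with SV40 completely replaced by about 100 base pairs spanning her gene's proximal site and its processing elements. She transfects equimolar amounts and normalizes the activities. B/A estimates transcription, and (D/B)/(C/A) estimates processing. She also reports D/C, the net change, since a drop in B alone inflates that double ratio.

If cleavage improves, read-through should fall while mRNA stability and the start site stay the same. Then she deletes the genomic enhancer and measures isoforms alongside total mRNA, with and without stress, because isoforms can shift while the total holds steady.

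Direct evidence for this mechanism is narrow, so she must test it. Today she can say only, "No transcriptional enhancement was detected, and processing is untested."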